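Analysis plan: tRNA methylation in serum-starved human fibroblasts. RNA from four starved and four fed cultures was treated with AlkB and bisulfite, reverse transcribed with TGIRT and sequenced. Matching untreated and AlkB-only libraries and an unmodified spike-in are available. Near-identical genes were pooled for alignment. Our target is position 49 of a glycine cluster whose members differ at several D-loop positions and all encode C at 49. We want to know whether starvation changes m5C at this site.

We will report C/(C+T) at position 49 directly as the estimate of m5C.

That reading can fail when a pool contains genes encoding U at the queried position. A modified uridine, particularly acp3U at 20, 20a or 20b, survives AlkB and is often read as C after TGIRT, imitating a cytosine that resisted conversion. Here every member encodes C49, so no uridine contributes to this count. The D-loop differences do not affect it, and 49 is an established m5C site. We therefore need neither separation of members nor a correction for their abundance.

The analysis will proceed as follows.

1. Confirm efficient conversion in the spike-in.
2. Inspect neighbouring stem cytosines outside positions 48–50, because runs of retained C would suggest incomplete conversion.
3. Calculate C/(C+T) at position 49 for each culture, and report it with coverage.
4. Compare starved and fed groups, treating each culture as one replicate, and give the difference with its confidence interval.

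Provided conversion is adequate, we will interpret a difference in retention as a change in m5C49.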